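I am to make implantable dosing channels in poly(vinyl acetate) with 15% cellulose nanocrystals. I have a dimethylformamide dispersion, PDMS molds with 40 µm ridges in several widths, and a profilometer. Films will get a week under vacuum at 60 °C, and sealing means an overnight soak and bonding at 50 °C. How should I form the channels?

Leftover solvent is the obvious worry, but the week under vacuum is there to deal with that.

What bothers me is that I would naturally choose a method by how its grooves look before sealing. Anything scored before its hardest trial tends to score too well. Bacteria with damaging edits in essential genes can still turn up in early sequencing, probably living on spare enzyme capacity, and only vanish with further growth.

My dry profile would be that early sample. It would favor simply casting and peeling, although such channels keep just 25–50% of their depth after soaking and bonding. Mine would end up 10–20 µm deep.

So I will cast and dry, then press the film on its mold between PTFE sheets at 90 °C for an hour, accepting slightly shallower grooves. I will press the cover too, and use bonded cross-sections to find the lowest pressure that works. I will take the 50 µm wide ridges, since the little implant evidence available says that this width stays open while even pressed 100 µm channels collapse.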